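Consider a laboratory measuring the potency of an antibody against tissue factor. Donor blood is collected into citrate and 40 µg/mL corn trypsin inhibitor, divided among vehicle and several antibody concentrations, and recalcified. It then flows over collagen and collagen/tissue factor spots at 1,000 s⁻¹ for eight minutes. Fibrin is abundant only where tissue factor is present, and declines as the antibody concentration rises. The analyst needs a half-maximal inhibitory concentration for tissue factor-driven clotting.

Most analysts would treat the extra fibrin as tissue factor-driven and fit a dose-response curve, which is correct here. When factor XIIa is left active, it can account for part of the fibrin on such spots, although laboratories differ and this needs checking locally with and without a blocker. Here, every sample already contains corn trypsin inhibitor, which suppresses that contribution. Subtract the collagen-only background, normalise to each donor's vehicle, and fit coverage against log concentration. Report the midpoint together with the coating and collection conditions.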